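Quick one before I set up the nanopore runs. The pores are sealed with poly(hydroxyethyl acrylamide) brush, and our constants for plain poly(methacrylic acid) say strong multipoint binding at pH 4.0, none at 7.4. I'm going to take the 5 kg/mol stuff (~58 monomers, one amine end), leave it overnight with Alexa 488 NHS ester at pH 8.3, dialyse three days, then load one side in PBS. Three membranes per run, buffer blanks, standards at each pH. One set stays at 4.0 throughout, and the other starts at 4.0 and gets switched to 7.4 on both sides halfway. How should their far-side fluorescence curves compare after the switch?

Starting at the labelling step, the NHS ester either couples to the single amine or hydrolyses. Leftover free dye matters because it could cross the brush at either pH and make closed pores look open. Three days of dialysis, with buffer changes and a cutoff that retains the polymer, should remove nearly all of it. A residue would add a small background slope, and would only obscure the switch if its flux rivalled the polymer's.

The attached dye adds some bulk and negative charge, so could the tracked chains bind differently from plain PMAA? It occupies one end of about 58 monomers and leaves the backbone acids available. It may shift the affinity somewhat, but to change your answer it would have to abolish multipoint binding at pH 4.0 or hold a highly charged chain in the brush at 7.4. Neither is likely. Alexa 488 is also essentially insensitive to pH over this range, and your standards cover any remaining difference.

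At pH 4.0, the chains partition into the brush and move through it by exchanging individual hydrogen bonds, so binding provides their route across. At 7.4 they ionise, lose that attraction and are excluded by the hydrated brush. Chains already inside are then released to either side. The pores hold very little, although brush on the membrane faces may contribute, so this can give a brief step but no sustained flux. Polymer that has already crossed stays on the far side.

The curves should therefore rise together until the switch. The set held at pH 4.0 should keep climbing while the concentration gradient lasts, whereas the switched set should flatten to a plateau, or nearly so, perhaps after a small release step. It should not fall back to baseline, once you account for any dilution or liquid replaced during the pH change.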